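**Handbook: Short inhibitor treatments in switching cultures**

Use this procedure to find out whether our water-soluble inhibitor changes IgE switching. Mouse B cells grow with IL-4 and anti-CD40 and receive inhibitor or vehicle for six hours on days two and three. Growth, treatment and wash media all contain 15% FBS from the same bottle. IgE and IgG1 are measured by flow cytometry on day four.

1. Use the media as written. Serum-free treatments lower IgE, while sparing IgG1, by withdrawing glucocorticoids, and they call for about 100 ng/mL corticosterone. Here serum is always present, so nothing needs replacing.

2. Divide each mouse's cells between inhibitor and vehicle, and wash them identically, so that donor and handling differences cancel.

3. Treat with 0.1% trypsin for one minute and quench with cold serum before fixation and intracellular staining, because receptor-bound IgE inflates counts.

4. Compare both isotypes directly with vehicle, which provides a valid baseline.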